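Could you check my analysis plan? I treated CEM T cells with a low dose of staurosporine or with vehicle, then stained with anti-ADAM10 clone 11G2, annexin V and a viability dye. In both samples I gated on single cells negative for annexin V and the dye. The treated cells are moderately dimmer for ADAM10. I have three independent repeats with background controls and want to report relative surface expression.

Your usual analysis is appropriate. Clone 11G2 becomes unreliable for abundance when populations differ in exposed phosphatidylserine, which probably hides its epitope on apoptotic cells. Both of your gates are annexin V-negative, so that concern does not apply.

Confirm that staining conditions, instrument settings and gates match. Subtract each sample's background median from its ADAM10 median, then divide treated by vehicle within each repeat. Plot the three ratios with their mean and spread, and report the decrease as lower surface ADAM10 on viable, annexin V-negative cells.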